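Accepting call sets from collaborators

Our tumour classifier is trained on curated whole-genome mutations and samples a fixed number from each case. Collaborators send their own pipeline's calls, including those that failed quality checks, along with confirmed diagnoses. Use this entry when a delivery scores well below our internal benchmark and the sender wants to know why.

1. Reserve some tumours, then score the rest with and without filtering. Freeze the model and average several runs, because mutation sampling adds variation.
2. Hunt for a single recurring artefact. This matters most, since one can account for about four-fifths of the gap, which blaming general noise would conceal. Rank trinucleotide classes by their excess in failed calls over passing and training calls, matched by diagnosis.
3. Examine the flanks of classes raised across diagnoses, because single-base repeats invite systematic errors.
4. Strip out each suspect alone, using flags to preserve true mutations. Divide the accuracy regained by the filtered-minus-unfiltered gap. Our rough expectation rests on little evidence, so report this measured share.
5. Repeat on the reserved tumours, and separately remove equally many other failed calls. This distinguishes a specific effect from simply having fewer errors.
6. If nothing stands out, remove classes cumulatively, since problems such as germline contamination span many.
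7. Apply every filter in production, because targeted recovery is partial. Investigate any remaining shortfall separately, as callers or biology may differ.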